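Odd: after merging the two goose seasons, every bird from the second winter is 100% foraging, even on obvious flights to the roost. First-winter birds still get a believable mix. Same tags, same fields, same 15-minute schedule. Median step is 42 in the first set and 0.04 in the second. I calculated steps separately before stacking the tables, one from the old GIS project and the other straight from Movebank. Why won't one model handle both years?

Your steps are almost certainly in different units, metres in the first winter and kilometres in the second. A median of 0.04 km is 40 m, nicely matching 42. The model therefore reads even a 3 km roost flight as a 3 m shuffle and calls it foraging.

- Multiply the second winter's steps by 1,000 and overlay the histograms, which should roughly coincide.
- For the lasting fix, stack the raw locations in one coordinate system, such as the local UTM zone, and recalculate steps and angles together, with a separate ID per bird and winter. In moveHMM, prepData returns kilometres for longitude and latitude, but keeps your coordinate units with type = "UTM".
- Refit with starting values in metres, and replace both winters' labels, since the mixed units affected the shared fit.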